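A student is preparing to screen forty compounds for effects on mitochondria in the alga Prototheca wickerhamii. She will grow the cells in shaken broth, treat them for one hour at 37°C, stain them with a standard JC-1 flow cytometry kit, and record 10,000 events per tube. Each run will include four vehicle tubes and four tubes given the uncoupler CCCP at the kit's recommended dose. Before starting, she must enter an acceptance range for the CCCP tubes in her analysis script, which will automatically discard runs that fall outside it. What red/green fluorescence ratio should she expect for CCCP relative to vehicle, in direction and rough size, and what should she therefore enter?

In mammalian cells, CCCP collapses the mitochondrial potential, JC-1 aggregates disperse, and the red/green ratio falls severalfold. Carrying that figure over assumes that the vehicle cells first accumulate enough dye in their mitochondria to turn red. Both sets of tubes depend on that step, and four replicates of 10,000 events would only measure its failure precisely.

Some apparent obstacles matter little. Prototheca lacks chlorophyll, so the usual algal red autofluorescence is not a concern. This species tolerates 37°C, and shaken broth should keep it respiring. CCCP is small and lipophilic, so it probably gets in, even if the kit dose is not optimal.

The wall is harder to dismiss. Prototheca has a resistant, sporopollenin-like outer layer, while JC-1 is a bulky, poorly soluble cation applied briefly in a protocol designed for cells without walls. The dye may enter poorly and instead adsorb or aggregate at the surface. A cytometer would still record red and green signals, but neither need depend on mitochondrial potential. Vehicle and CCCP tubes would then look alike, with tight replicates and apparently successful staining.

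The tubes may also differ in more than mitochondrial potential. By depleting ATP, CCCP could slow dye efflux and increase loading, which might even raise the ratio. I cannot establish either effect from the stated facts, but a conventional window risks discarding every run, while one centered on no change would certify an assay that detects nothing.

The treatment lasts a full hour, ample time for an uncoupler to change how a cell takes up and retains dye. Is there then any reason to think the tubes must look alike, or that a difference must be downward? I see none, although that only opens up the possibilities and cannot choose among them.

The choice has to rest on how this alga behaves when actually stained. CCCP can produce a pronounced apparent increase in potential in P. wickerhamii, the reverse of the kit's promise. That is an empirical quirk with slender support, and neither efflux nor wall binding has been established as its cause. No typical magnitude can be quoted. Comparing CCCP with vehicle on a few separate days would reveal both its direction and its spread in her hands.

My forecast is that the ratio may well rise clearly above vehicle, by an amount she must measure. She should disable automatic discarding until those control runs supply a range, without requiring a fall. Because a reversed control means JC-1 may not be reporting potential, she should not label hits as depolarizing or hyperpolarizing from it.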